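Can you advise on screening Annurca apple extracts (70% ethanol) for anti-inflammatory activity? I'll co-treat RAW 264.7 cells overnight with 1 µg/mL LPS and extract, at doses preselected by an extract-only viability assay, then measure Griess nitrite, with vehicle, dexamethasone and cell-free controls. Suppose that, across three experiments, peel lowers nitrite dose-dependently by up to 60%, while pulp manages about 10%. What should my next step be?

Let's ask what else could take away 60% of the nitrite. The first candidate is fewer living cells, since we chose doses without LPS present. LPS can slow and stress RAW 264.7 cells, but our LPS-plus-vehicle wells share that burden. To explain the result, the combination would have to remove something like half the cells at extract doses that are harmless alone. That is possible, but an interaction so large is unlikely overnight with an apple extract, and it would usually be obvious under the microscope. A small loss would only trim the effect.

The second candidate is chemistry. Peel is coloured and rich in polyphenols, which can affect the Griess reading or scavenge nitric oxide. Our cell-free controls address colour and, if they include a nitrite spike, recovery. Assuming they are clean, assay interference won't account for 60%. Some scavenging could still contribute, which is a question about mechanism that we can settle in the follow-up.

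Now we look at the pattern. The response is dose-dependent and reproducible, and it is stronger in the tissue that holds more quercetin glycosides, procyanidins and triterpenes. Pulp extract is largely sugar by weight, so its 10% is unsurprising and probably close to assay noise.

We should treat peel as a real screening hit and take it forward. The next step is a fuller dose series measuring iNOS mRNA and protein, along with secreted IL-6 and TNF, to see whether it suppresses the inflammatory response itself. We can count viable cells in those same LPS-treated wells at little cost, avoiding tetrazolium dyes, which polyphenols can reduce. Lower iNOS with preserved cell numbers would justify LC-MS profiling and activity-guided fractionation, whereas unchanged iNOS would point us towards enzyme inhibition or scavenging.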